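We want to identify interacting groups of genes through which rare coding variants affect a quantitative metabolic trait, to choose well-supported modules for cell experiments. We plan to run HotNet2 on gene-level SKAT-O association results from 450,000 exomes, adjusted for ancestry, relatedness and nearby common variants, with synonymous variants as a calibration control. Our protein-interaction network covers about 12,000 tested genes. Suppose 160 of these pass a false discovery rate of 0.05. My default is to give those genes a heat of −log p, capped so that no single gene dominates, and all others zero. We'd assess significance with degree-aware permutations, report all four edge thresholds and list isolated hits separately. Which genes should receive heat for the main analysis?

The choice is between heating only the 160 hits and giving every tested gene a continuous score. With a Benjamini–Hochberg cutoff, the hits have p below about 0.05 × 160/12,000, or 0.0007, so each carries at least 3.2 units of heat on a base-ten scale.

Consider first what zero heat does. HotNet2 weights each directed edge by the heat of its source and reports strongly connected components. A gene with zero heat has no outgoing edges, so it cannot join a module. The default will therefore group existing hits without recruiting weaker genes. However, diffusion is calculated over the whole network, so two hits can still be joined through an unheated intermediate.

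Heating every gene would allow recruitment, at a cost. A null gene averages 0.43 units, giving roughly 5,100 units of background against 1,600 for the hits if their capped scores averaged ten. Much of that background is diffuse, but about 120 null genes would reach p below 0.01 and could enter modules beside hot neighbours. By comparison, about eight of the 160 hits are expected to be false. Since the aim is to choose well-supported modules for experiments, missing weaker members is a reasonable price.

Next, hits may differ from other genes for reasons unrelated to the trait. The adjustments and synonymous control address confounding and miscalibration, the cap limits dominant genes, and degree-aware permutations address connectivity. Detection power remains unequal, however. Genes with more rare-variant carriers reach significance more readily, and large proteins can cluster in the network. Matching on degree alone could thus overstate a module's significance, and well-calibrated synonymous results would not reveal this.

Give capped heat to the 160 significant genes and zero to the rest, keeping all 12,000 in the network. As the one precaution, match permutations on broad bins of cumulative rare-allele count as well as degree. The resulting modules should be read as groups of associated genes lying close together in the network.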